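Dear student,

A virologist using a fluorescent reporter naturally assumes that infected cells glow. Yet when the infection fuses and kills cells, the dying ones go dark, and some stay attached. Scoring by fluorescence files the most advanced infections under "uninfected".

Immunologists meet something similar. Strong stimulation lowers the marker CD161 on the surface of T cells, probably because they draw it inside. Surface staining then calls responding cells negative. In both fields, the process under study erases the label needed to count it, so strongly affected cells land in the wrong column.

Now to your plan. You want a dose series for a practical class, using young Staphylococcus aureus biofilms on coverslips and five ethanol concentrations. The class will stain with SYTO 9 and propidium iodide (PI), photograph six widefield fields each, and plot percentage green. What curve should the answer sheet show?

Your label for damage is PI, and like the reporter or CD161, it depends on something a cell can lose, namely nucleic acids. Expect green to fall with dose, but possibly to level off above true survival. The class might then infer a tolerant population that isn't there.

The analogy wouldn't tell you that these cells stay visible. SYTO 9 also binds something at the perimeter, where PI doesn't displace it, so apparently emptied cells can form green rings that blur into ordinary dots. Other labs' results are mixed, so check your strain before the class meets.

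Image each dose, with untreated and killed controls, by structured illumination. Score hollow rings with the red cells as damaged. If half the green cells were hollow, the class would overestimate the intact fraction twofold. Provided that red coats around green interiors are rare, label the answer sheet's curve "upper limit on survival among imaged cells".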